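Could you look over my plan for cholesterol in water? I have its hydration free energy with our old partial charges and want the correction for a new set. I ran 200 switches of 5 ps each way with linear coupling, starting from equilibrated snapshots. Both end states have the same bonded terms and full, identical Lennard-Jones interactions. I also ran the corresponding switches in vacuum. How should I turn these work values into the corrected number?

A hasty answer taken from the mean forward work in water would count dissipation as free energy and would leave out the vacuum leg. The ordinary bidirectional analysis handles both, and your linear switches are suitable for it.

Fast switching of a molecule this large does cause trouble when its excluded volume has to appear. Water stays inside the growing solute and is forced out late. In that case, it helps to combine soft-core interactions with enveloping distribution sampling, using a negative s and an offset that moves between the end-state mean energy gaps. Your Lennard-Jones interactions, however, are fully present throughout. The cavity already exists, and water mostly has to reorient around altered charges, so that method would offer little.

Proceed as usual.

1. Define forward as old charges to new charges in both environments. Confirm that the starting snapshots are spaced widely enough to be roughly independent.

2. For each environment, plot the forward work distribution alongside the negated backward one. They should overlap well. If they barely meet, run longer switches.

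3. Calculate (⟨W_forward⟩ + ⟨W_backward⟩)/2 and record it as the mean dissipation. It tells you how far the switches are from reversible.

4. Apply the Bennett acceptance ratio separately to the water and vacuum data. Your path has no energy offset, so there is none to add back.

5. Calculate ΔG_hyd(new) = ΔG_hyd(old) + ΔG_water(old→new) − ΔG_vacuum(old→new). The subtraction removes the change that the molecule would undergo even without solvent.

6. Bootstrap the work values to get an uncertainty for each leg. Combine these in quadrature with the uncertainty of the old hydration value, provided the three calculations are independent.

Report the corrected value with the switch length and the overlap plots.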